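## When an adhesin's own domain fails to block

The Staphylococcus aureus adhesin FnBPB mediates adherence to healthy human corneocytes (outer skin cells). Yet pretreating these cells with 6 µM of its N2N3 binding domain does not detectably reduce adherence of FnBPB-expressing bacteria compared with untreated cells, although a partial block is not excluded. Bacterial clumps reportedly form. The same concentration of N2N3 from ClfB, another adhesin, does reduce adherence.

Blocking with an adhesin's own domain is the usual approach. Reading its failure as evidence against binding could make you discard a real interaction.

## Why the blockers might differ

ClfB and FnBPB both bind the corneocyte protein loricrin, so the ClfB domain likely occupies ligands that FnBPB needs.

The FnBPB domain might bridge corneocytes to FnBPB on the bacteria, hiding a block, but this is unproven. It could instead be partly inactive or wash off.

## Blocking with ClfB

Use the binding domain of a different adhesin that shares the ligand. For FnBPB, apply 100 µL of 6 µM ClfB N2N3 to a quarter of a corneocyte tape strip for 40 minutes at room temperature. Wash with 1 mL of PBS and dry for five minutes. Then add 100 µL of exponential-phase bacteria, adjusted to OD600 1.0 in PBS, for one hour at 37 °C.

ClfB binds several ligands, so inhibition cannot identify which one matters. If your bacteria also make ClfB, inhibition could simply reflect blocking of ClfB itself.

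One workable design uses bacteria lacking ClfB and other redundant adhesins, splits each donor's sample across treatments, and counts blind. Include untreated cells, an adhesin-negative strain and a nonbinding control domain. On corneocytes, 6 µM ClfA N2N3 is suitable, as it does not block and reportedly causes no clumps. Record clumping alongside total counts, without treating it as proof of bridging.

## Choosing a blocker in your system

The two blockers behave this way with at least one strain that lacks ClfB and expresses FnBPB from a multicopy plasmid. Allow for the same failure with native expression, other adhesins or other host cells, where the outcome is unknown.

If you want to use the adhesin's own domain, run it beside the alternative blocker and control domain, each at 6 µM, on the same donor's cells. Compare each with untreated cells. If the own domain lowers counts without clumps and the control leaves them unchanged, keep it. Otherwise, treat its result as inconclusive and use the alternative, provided that the alternative inhibits and the control does not.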